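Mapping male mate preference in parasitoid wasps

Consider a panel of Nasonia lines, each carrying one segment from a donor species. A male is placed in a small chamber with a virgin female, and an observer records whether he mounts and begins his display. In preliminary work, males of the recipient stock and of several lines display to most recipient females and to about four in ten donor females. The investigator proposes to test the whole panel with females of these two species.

The choice of females depends on whether a modest change in preference could alter the score. Where males reject donor females almost without exception, several cues may each be sufficient to prevent courtship. A single segment is unlikely to override them all, and a less strongly rejected target, such as an F1 female, is needed to expose its effect.

These wasps already display to a substantial share of donor females. An increase would be readily measurable, so breeding hybrid females would add unnecessary work. The proposed design is appropriate.

Assign equal numbers of males from every line to each species of female, use each male once, and keep the observation period constant. For each line, subtract the proportion displaying to recipient females from the proportion displaying to donor females. Test the counts with Fisher's exact test and apply Holm correction across the panel. A significantly positive difference, where other lines remain negative, marks a candidate region. Low courtship of both species suggests reduced vigor instead. Candidates should be confirmed with fresh males before finer mapping begins.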